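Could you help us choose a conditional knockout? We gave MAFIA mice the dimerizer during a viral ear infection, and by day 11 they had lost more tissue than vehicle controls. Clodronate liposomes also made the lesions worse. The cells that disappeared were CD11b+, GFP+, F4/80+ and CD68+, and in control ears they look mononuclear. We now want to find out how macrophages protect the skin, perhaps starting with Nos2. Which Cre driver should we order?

Hold the order until you know whether the protective cells are Ly6G− or Ly6G+. Infected mouse skin can fill with Ly6C+Ly6G+ cells that match your entire description yet are probably not of monocyte origin. They can arrive behind the monocytes and predominate by week two. Your two depletions do not resolve this, since either can remove roughly three quarters or more of local CD11b+ cells.

1. Extend the panel with Ly6C and anti-Ly6G 1A8. Gr-1 cannot distinguish the two antigens.
2. Collect ears early, around day five, and twice in the second week. Select live CD11b+ singlets without CD19, CD90 or NK1.1.
3. Separate the Ly6C+ cells by Ly6G, then assess GFP, F4/80 and CD68 in each subset using fluorescence-minus-one controls. Subtracting the Ly6G+ percentage from 100% gives only an upper limit for monocytes/macrophages, as other myeloid cells remain.
4. Recount both subsets per ear after dimerizer and after clodronate to learn what each removed.
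5. Compare tissue loss under those treatments with anti-Ly6G and isotype groups. This matters most for your decision. Injected antibody can mask Ly6G, so verify depletion with a gate that does not rely on surface 1A8 staining.
6. Examine the subsets in separate CX3CR1-GFP mice. Lack of signal argues against monocyte descent, whereas missing surface CD115 means little in digested inflamed skin.
7. Measure candidate effectors by subset. iNOS may lie mainly in Ly6G− monocytes, and type I interferon and reactive oxygen species in Ly6G+ cells. Evidence for that division is limited to one viral model, so confirm it locally.

If anti-Ly6G reproduces the damage while sparing monocytes, a macrophage-directed Nos2 knockout could target both the wrong cell and the wrong gene. If Ly6G+ cells are rare, or their verified removal has no effect, pursuing a monocyte/macrophage driver becomes reasonable.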